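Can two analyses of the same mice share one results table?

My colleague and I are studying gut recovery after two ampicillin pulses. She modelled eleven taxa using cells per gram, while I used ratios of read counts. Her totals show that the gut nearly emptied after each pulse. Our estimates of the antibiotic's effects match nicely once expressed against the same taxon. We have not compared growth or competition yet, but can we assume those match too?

No, because you have checked the parameters most likely to agree. When bacterial load swings widely, perturbation effects are the sturdiest part of a Lotka-Volterra fit. Interactions come a respectable second, while the correlation between relative and absolute growth rates can vanish. You would never guess this from the log-ratio equation, where load appears solely as a multiplier of interactions.

Ask your colleague to rescale her totals to a mean of one. If their variance reaches roughly 1 or more, leave your growth estimates uninterpreted. Treat this as a rule of thumb, since it has little data behind it and none at far higher variances.

Next, both of you should refit with ridge, choosing separate growth, interaction and drug penalties on withheld animals. Elastic net could create disagreement by dropping different terms. With your reference taxon called D, convert her coefficients to gᵢ − g_D, Aᵢⱼ − A_Dj and Bᵢ − B_D. Calculate three correlations against yours, one per class, because a pooled value could hide a failure in growth. Keep separate columns wherever the fits diverge.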